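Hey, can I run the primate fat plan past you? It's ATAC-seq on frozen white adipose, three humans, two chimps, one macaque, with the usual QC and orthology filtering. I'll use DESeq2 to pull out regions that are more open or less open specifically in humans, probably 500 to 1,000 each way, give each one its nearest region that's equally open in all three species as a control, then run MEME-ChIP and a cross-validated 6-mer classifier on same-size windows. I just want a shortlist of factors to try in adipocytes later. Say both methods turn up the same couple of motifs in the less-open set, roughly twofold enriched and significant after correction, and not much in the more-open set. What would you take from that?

I'll start with how much signal this represents. A given 6-mer occurs by chance in roughly 14% of 300 bp windows, counting both strands. With 750 regions, doubling that means about 210 against 105, with counting noise of around 15 on the difference. There is plenty of sequence, and a motif of that size is far from saturating the windows.

My first worry is that the controls supply the contrast. Regions open in all species may include more GC-rich promoters. Moving from 60% to 50% GC makes an all-AT 6-mer nearly four times commoner, but changes a balanced one by only about 13%. Twofold therefore needs both a sizeable composition gap and a skewed motif, and the two methods would share that bias because they see the same sequences. However, neighbours tend to share regional composition, and the more-open set gets its controls by the same rule. If the controls were responsible, I'd expect similar motifs in both comparisons. Their absence from one makes this unlikely, and a glance at GC content and promoter fraction would confirm it.

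I also wonder about cell mixture. Adipocytes supply only a minority to perhaps half of the nuclei in fat, so if the human samples had half the adipocyte share, adipocyte enhancers could look about twofold less open. That would shift adipocyte regions broadly, including those at ADIPOQ and PLIN1, which is easy to see in your data. It matters for an evolutionary claim, but would still tend to nominate factors active in adipocytes.

I'd take the motifs as a sound shortlist of factor families associated with regions less open in your human samples. I'd pick the family members expressed in adipocytes and test those. The result doesn't yet show that they caused the species difference, and the quiet more-open set only means that no strong shared motif was detected there.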